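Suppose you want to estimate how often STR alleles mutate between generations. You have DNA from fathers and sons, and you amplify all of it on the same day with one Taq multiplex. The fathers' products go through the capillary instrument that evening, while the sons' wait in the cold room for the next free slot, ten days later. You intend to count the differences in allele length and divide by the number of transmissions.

Each peak arises when Taq copies an allele and adds one untemplated A. But the enzyme is still there afterward, and in some assays it adds another base, even in the cold. That longer product can gradually displace the real one, so you could count storage time as mutation. Pushing A-tailing harder only aggravates this.

So run an aliquot fresh, and immediately freeze the rest at −20°C, or add either three volumes of formamide or EDTA to about 3 mm final concentration, meaning 3 millimoles per liter. Before counting any one-base gain, reamplify that son's DNA and size it straight away.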